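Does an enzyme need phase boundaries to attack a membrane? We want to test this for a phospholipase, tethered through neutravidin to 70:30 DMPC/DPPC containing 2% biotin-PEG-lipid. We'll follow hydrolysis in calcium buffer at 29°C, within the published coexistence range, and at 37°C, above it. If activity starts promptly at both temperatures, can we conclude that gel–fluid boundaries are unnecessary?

Best answer: Your argument rests on something being absent from one condition, and the evidence for its absence is a diagram drawn for a simpler material. Extra components can move a phase boundary, so a control placed just past the published line may never have crossed the real one.

Your boundary-free control is only about six degrees above the predicted end of melting. In that mixture at 37°C, attaching neutravidin creates domains under 300 nm wide. Topography and mobility suggest that they are gel, though nobody knows the mechanism. Both conditions may thus offer the enzyme plenty of edges, and you could dismiss a requirement that really exists. Ordinary microscopy would give no warning: the surface looks homogeneous, and bleached areas recover completely through the connected fluid.

To draw your conclusion, first establish a single phase with the tethering protein present. Use atomic force microscopy at 37°C on fields about 3 µm across, before coupling and about an hour afterwards. Keep the enzyme inactive for this, so that digestion pits don't confuse the images. Then compare labelled neutravidin diffusion against pure DMPC at 37°C and a few intermediate mixtures, with support, anchors and loading matched. A reproducible slowdown with full recovery points to obstacles. Run your boundary-free condition at a composition well within the fluid plateau, where the coated surface shows no domains.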